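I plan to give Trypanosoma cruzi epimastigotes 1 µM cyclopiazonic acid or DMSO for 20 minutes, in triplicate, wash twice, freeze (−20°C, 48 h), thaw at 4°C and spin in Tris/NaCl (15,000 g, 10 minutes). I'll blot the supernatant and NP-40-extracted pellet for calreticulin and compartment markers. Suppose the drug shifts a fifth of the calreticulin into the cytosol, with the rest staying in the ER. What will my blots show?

Calreticulin starts as a soluble protein, four-fifths in the ER lumen and one-fifth in the cytosol of treated cells. Both pools remain inside intact cells during washing. Removing the drug allows ER calcium to recover, but mature calreticulin has lost its signal peptide, so substantial re-import is unlikely.

Freezing breaches the plasma membrane and lets cytosol escape. It could also release ER contents, and leakage comparable to a fifth of the total would blur the shift. However, one freeze-thaw without detergent or shearing is fairly mild, and the ER should remain largely closed within the microtubule-supported cell body. It will therefore sediment with the carcasses at 15,000 g, along with a little trapped cytosol. A soluble luminal marker such as BiP tests this, whereas a membrane marker cannot.

Thawing can also release cruzipain, but cold, prompt handling with E-64 should keep digestion minor. NP-40 then recovers the retained luminal calreticulin.

The blots should show increased supernatant calreticulin after treatment, approaching a fifth of the total above a low DMSO background when equal cell equivalents are loaded. The pellet should retain roughly four-fifths, a subtler change to see. BiP should stay mainly in the pellet and the cytosolic marker mainly in the supernatant under both conditions.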